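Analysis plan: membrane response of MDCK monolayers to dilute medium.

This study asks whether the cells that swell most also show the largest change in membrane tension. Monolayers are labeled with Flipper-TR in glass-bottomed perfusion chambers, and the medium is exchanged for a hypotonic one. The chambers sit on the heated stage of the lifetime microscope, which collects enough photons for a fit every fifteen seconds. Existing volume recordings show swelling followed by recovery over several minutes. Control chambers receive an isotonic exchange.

Each field will be recorded alive and without interruption, from before the exchange through recovery, so that every cell supplies its own baseline.

A response lasting minutes can be missed when cells must be collected, moved and settled before imaging. In that case, staining them alive and fixing them in paraformaldehyde while still perturbed can preserve a lifetime difference. Here the cells are already under the objective, and fifteen-second frames resolve the response. No samples will be fixed, since doing so would end the individual time courses that the question depends on.

For each membrane region and frame, we will fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) and retain the lifetime contributing most photons. We will subtract its baseline and relate the peak change to that cell's peak swelling, accounting for cells that share a chamber. Isotonic exchanges will reveal any drift caused by flow or illumination.

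Because lipid composition also influences the probe, increases will be described as consistent with higher tension.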